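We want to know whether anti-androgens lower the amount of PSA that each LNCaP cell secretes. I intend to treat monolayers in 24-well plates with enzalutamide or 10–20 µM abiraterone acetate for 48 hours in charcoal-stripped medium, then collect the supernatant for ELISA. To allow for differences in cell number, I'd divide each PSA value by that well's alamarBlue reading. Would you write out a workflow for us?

Change your denominator to DNA. Either drug makes androgen-deprived LNCaP monolayers give more alamarBlue fluorescence as the dose increases, while their DNA and ATP stay about the same or decrease slightly. Dividing by that inflated reading would make secretion per cell seem to fall even if it hadn't changed.

1. Seed three matching sets of wells, for PSA and DNA, for ATP, and for counting. Include vehicle in each, with equal solvent throughout. You need separate sets because the DNA and ATP assays destroy the cells.

2. At 48 hours, look at the cultures and note their coverage. A brighter reading from a well that is no fuller is a warning. Healthy appearance proves little, because at 10 µM abiraterone acetate the cells look much as usual when the signal is already elevated.

3. Collect the supernatant for ELISA before adding any dye, and record its volume.

4. On the first run, read alamarBlue in the vehicle and top-dose wells. Don't rely on a cell-free control, which shows nothing amiss with abiraterone acetate.

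5. Remove the dye, rinse gently so that the cells stay attached, and lyse all the PSA wells. Measure DNA with PicoGreen against a standard curve.

6. Run CellTiter-Glo on the second set and count the third. DNA and ATP both escape the false rise, but their match to counts in such cultures remains unproven.

7. For the wells from step 4, express background-subtracted fluorescence and DNA relative to vehicle, and divide the first by the second. A result above one shows that the dye overstates the DNA present. Repeat this on an independent plate.

8. Calculate secretion as PSA concentration × medium volume ÷ total DNA in the well.

Report PSA per microgram of DNA, and conclude that secretion per cell has fallen only if that value falls and the counts support your denominator.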